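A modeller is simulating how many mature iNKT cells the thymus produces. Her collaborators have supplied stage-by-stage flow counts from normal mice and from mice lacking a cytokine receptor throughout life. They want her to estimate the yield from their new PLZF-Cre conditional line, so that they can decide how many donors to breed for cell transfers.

Promoter activity produces Cre, Cre eventually excises the gene, and existing receptor then decays. Each event adds delay, so assigning knockout behaviour from PLZF onset can greatly underestimate yield.

Let d be the deleted fraction at a given stage, measured by an allele reporter or sorted-cell genotyping. Fluorescence is background plus a signal proportional to receptor, so deleted cells retain the fraction

r = (deleted − background) / (stage-matched control − background).

If escapees express normal amounts, average receptor relative to control is

P = (1 − d) + d × r.

P approaches zero only when d approaches one and r approaches zero. She must therefore obtain both at stages 0 to 3, and use germline yields only if those conditions hold before the receptor-dependent step. Falling d warns that selection may be hiding deleted cells.

P is not a survival fraction, because partial expression may suffice. For Il2rb, expect roughly control yields despite reduced CD122. Since that expectation comes from one driver and allele, pilot cell counts should confirm her donor estimate.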